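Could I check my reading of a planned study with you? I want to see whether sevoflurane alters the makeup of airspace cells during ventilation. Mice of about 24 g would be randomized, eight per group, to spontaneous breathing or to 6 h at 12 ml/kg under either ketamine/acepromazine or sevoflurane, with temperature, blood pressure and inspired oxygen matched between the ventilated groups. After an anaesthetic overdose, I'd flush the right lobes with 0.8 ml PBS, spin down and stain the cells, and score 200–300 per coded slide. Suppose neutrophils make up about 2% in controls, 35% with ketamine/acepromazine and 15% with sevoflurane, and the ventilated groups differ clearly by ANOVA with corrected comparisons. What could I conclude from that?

You could conclude that ventilation shifts the airspace population towards neutrophils, and that the shift is substantially smaller under sevoflurane than under ketamine/acepromazine. The neutrophil share is 20 percentage points lower, or less than half as large, though still above the control value.

I do wonder about lavage recovery, since injured lungs may give back a different portion of that 0.8 ml. But what would that do to your readout? You're scoring the proportion of each cell type, and recovering less fluid reduces the harvest of neutrophils and macrophages together. To turn 35% into 15%, recovery would have to favour one cell type about threefold in just one ventilated group. With the same lobes and the same flush, ordinary differences in returned volume aren't a plausible way to get that. As long as you have 200–300 cells to score, the percentages hold.

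Is that enough cells? Counting error at those frequencies is roughly two to three percentage points per slide, small beside your gap, and you have eight mice per group. Randomization and coded slides protect the comparison, and matching temperature, blood pressure and oxygen removes the obvious physiological alternatives.

So your reading is sound. I'd write that, after 6 h of ventilation at 12 ml/kg, neutrophils made up a smaller proportion of lavage cells with sevoflurane than with ketamine/acepromazine, and give the difference with its confidence interval.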